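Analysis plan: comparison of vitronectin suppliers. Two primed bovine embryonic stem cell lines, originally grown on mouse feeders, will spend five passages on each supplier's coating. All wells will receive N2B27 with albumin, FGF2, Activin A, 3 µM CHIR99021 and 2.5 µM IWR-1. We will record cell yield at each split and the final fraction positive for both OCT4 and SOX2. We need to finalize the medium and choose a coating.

Keep IWR-1 in every well. Its necessity comes into question when feeders, the suspected WNT source, are removed and nothing else activates the pathway. Bovine cells on vitronectin with FGF2 and Activin A can then retain both markers without it for at least four passages. Our medium contains the WNT agonist CHIR99021, so withdrawal should cause marker loss.

We will therefore compare yield and double-positive fraction between coatings within each line, as usual. Because findings vary among laboratories, we will check that this medium preserves staining before ranking suppliers.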